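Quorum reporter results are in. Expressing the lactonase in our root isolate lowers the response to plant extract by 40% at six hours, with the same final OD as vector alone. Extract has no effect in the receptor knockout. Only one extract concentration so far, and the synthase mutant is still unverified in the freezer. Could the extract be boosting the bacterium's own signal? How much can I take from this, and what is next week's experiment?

Yes, it could, and that is a sensible working hypothesis. So far, though, you can only say that the response needs the receptor and is lower in the lactonase strain. The extract might instead supply its own lactone, or contain a compound that acts on the receptor alongside the native AHL. The remaining 60% is not evidence of a mimic, since degradation may be incomplete. Check the untreated wells too: if lactonase lowers them by 40%, fold induction is unchanged and you may just have turned the whole circuit down.

The synthase mutant is the deciding experiment, so streak it now. Confirm it by PCR and sequencing, check that it no longer activates an AHL biosensor, and make sure synthetic cognate AHL turns on its reporter.

Next week, run wild type and mutant with solvent alone and five threefold dilutions of extract. Test the mutant both with and without a fixed AHL dose giving about 10 to 20% of maximum, and include the receptor knockout at the top extract dose. Use three independent cultures, washed to remove carried-over signal, and read reporter and OD every half hour for eight to ten hours, since equal final OD can hide differences at six. Buffer near pH 6.5, because AHLs open at alkaline pH and an acidic extract could simply be preserving them.

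If extract activates the mutant alone, it contains an agonist. Pretreat it with active or heat-inactivated lactonase to see whether that is a lactone. If it works only with added AHL, it is enhancing sensitivity, uptake or signal stability. If it works only in wild type, increased production becomes the best explanation.

An overproduced enzyme can also lower reporter output nonspecifically despite normal growth. This may not apply to your isolate, so check before relying on the 40%: titrate extract in the lactonase and vector strains, and test the same reporter under an AHL-independent promoter. Needing more extract for half-maximal response, with that control unaffected, supports lactone dependence. A lower plateau at the same half-maximal dose, with the control similarly reduced, indicates a general effect.

Freeze cell-free supernatants at six hours so you can confirm increased production by LC-MS or biosensor, normalized to OD and with an extract-only blank. Should the mutant fail verification, those measurements and the lactonase-treated extract will still make a useful week while you rebuild it.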